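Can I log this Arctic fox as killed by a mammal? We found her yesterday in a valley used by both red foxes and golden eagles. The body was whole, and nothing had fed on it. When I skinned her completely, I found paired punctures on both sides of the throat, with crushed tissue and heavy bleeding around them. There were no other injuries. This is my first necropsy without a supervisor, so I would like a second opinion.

Yes, you can. Wounds become an unreliable guide when feeding has removed the tissue that held them. An eagle kill can then go unrecognized, and feathers left in the mouth when the fox bit back may be the only clue. Your fox was uneaten and you skinned all of her, so you have seen the wounds that killed her. Paired punctures with crushing indicate canine teeth, and the bleeding shows that she was alive when bitten. Photograph the marks beside a scale and record predation by a mammal.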